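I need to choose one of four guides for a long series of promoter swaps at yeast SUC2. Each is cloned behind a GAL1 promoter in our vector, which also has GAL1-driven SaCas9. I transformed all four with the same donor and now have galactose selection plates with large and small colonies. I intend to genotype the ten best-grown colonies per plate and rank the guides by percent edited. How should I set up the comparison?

Change the sampling first, or your ranking may mostly reflect plasmid breakdown. The duplicated GAL1 promoter allows recombination that yields large, rarely edited colonies, so even an excellent guide could look poor among the best-grown picks.

On day four or five, collect twelve small, uncrowded colonies per guide. Score them by PCR from outside the donor arms, confirm by sequencing, and compare edited over tested within that class. Score a few large colonies separately to verify the size effect in your vector. Report the figures as small-colony rates, and treat close rankings as ties.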